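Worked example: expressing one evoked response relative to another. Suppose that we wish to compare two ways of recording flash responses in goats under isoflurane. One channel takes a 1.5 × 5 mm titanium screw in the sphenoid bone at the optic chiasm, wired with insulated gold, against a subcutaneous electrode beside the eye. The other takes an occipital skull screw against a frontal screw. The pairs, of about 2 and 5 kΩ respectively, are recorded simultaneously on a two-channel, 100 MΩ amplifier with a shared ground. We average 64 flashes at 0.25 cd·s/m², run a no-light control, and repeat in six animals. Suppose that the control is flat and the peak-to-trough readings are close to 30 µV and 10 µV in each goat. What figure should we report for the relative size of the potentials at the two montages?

We should report a ratio of about 3 to 1, with the chiasm montage giving the larger potential (30 µV against 10 µV).

The unequal electrode impedances could distort this ratio if they were an appreciable fraction of the amplifier's input impedance. Against 100 MΩ, however, 2 kΩ loses about 0.002% of the signal and 5 kΩ about 0.005%, which is nowhere near a threefold difference. Simultaneous recording gives both channels the same flashes and depth of anaesthesia, the flat control shows that the responses depend on light, and all six goats agree. Under these conditions, the flash response is about three times as large at the chiasm montage.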